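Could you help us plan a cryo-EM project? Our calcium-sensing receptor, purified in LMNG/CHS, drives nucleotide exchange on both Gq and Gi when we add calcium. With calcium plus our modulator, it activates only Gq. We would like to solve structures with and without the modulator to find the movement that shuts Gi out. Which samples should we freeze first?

Structures collected now could be used to explain an exclusion of Gi that never happens in a membrane. LMNG/CHS can silence one partner under one ligand combination while leaving other responses normal. Before freezing anything, reconstitute part of your batch into lipid bicelles. Measure Gq and Gi activation with neither activator, calcium, modulator and both, using baselines from those bicelles. Should Gi activation reappear with the combination, rethink the project, because the exclusion depends on the receptor's surroundings. Should it remain missing there and in cells, proceed with both structures, preferably in lipid.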